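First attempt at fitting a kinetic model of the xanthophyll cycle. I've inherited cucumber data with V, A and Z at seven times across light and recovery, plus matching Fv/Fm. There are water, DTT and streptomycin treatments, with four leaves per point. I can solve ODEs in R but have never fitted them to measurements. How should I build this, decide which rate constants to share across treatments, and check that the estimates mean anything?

Start with a small pigment model, fit all treatments together, and add Fv/Fm only once that works. Convert V, A and Z to fractions of their sum, after checking that the total stays roughly constant. Use dV/dt = −k1·V + k4·A and dZ/dt = k2·A − k3·Z, with A = 1 − V − Z. Here k1 and k2 describe de-epoxidation, and k3 and k4 describe epoxidation. Initially set k1 and k2 to zero during recovery, and integrate the two phases separately.

Fit water first to get starting values. In the joint fit, give DTT one multiplier on k1 and k2 while sharing epoxidation with water. Give streptomycin its own multiplier on k3 and k4, even if its Fv/Fm matches water. Although the epoxidase is nuclear encoded, streptomycin can slow epoxidation indirectly without any extra photoinhibition. The effect may be small or absent in cucumber, so check whether the multiplier's interval excludes one. That makes six parameters. Free others only when residuals show a consistent pattern. If V levels off well above zero, try an unconvertible fraction first.

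Use deSolve with minpack.lm, or FME, which wraps the fitting and diagnostics. Fit log parameters to keep rates positive, starting near 0.1 per minute for de-epoxidation and 0.01 for epoxidation, and repeat from 20 or more scattered starts. Fit individual leaves, remembering that the three fractions supply only two independent measurements.

Before trusting anything, simulate data with your sampling times and noise, and see whether you recover the known rates. Then inspect residuals by treatment and time, profile each parameter, and bootstrap leaves for intervals, keeping repeated measurements together. A flat profile means that rate is undetermined, so fix it or tie it to another. If de-epoxidation finished before the first light sample, report only a lower bound.

Finally, model Fv/Fm with damage and repair terms, reducing repair under streptomycin, and test whether zeaxanthin quenching improves the fit. Keep the streptomycin multiplier at this stage, since making epoxidation depend on Fv/Fm alone could miss the drug's effect. Find out how long the leaves were dark adapted, since short intervals leave fast quenching in those readings.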